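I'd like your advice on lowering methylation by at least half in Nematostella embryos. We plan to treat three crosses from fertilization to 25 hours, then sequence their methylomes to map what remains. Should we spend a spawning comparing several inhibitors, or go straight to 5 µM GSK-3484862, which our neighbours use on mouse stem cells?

You would be borrowing a drug from mammalian culture and counting on a large effect. That becomes a gamble when nobody knows how the receiving species and stage respond, because neither potency nor tolerance reliably carries over. Cytidine analogs, for instance, are highly toxic to these embryos and remove only a modest share of their methylation.

Your choice needn't rest on the mouse cells, though. This compound works in your species, at your dose and over your exact window. Expect methylation to fall about sixfold, with normal morphology and survival, which comfortably meets your target.

Go straight to 5 µM GSK-3484862. Split each cross between drug and matched solvent, collect at 25 hours, and sequence as planned.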